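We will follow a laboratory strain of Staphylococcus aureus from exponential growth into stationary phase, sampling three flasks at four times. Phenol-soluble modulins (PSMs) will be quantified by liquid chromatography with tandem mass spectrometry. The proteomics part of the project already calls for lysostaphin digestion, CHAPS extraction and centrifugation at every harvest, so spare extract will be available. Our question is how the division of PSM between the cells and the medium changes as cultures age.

The primary analysis will use separate aliquots of intact cells. The proteomics extracts are unsuitable because lysis before CHAPS extraction lowers PSM recovery, perhaps through adsorption to cellular proteins or lipids. A mass spectrometer cannot detect peptide lost before injection.

Each pellet from 5 ml will be vortexed for 10 minutes with 300 µl of 6 M guanidine hydrochloride and centrifuged at about 20,000g for 5 minutes. Washes and media will be desalted, with recovery checked, and quantified against N-formylated standards. The endpoint will be surface / (surface + medium), with both expressed per milliliter of culture. We will derive neither a cellular total nor an intracellular amount from lysates.

The lysis loss has little documentation and may depend on growth phase. We will therefore divide early and late pellets into intact and lysed portions, each extracted in CHAPS with and without a peptide spike added before centrifugation. Recovery will be calculated as (spiked result − unspiked result) / amount added. SDS-PAGE of equal cell equivalents will check that washes contain fewer protein bands than lysates.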